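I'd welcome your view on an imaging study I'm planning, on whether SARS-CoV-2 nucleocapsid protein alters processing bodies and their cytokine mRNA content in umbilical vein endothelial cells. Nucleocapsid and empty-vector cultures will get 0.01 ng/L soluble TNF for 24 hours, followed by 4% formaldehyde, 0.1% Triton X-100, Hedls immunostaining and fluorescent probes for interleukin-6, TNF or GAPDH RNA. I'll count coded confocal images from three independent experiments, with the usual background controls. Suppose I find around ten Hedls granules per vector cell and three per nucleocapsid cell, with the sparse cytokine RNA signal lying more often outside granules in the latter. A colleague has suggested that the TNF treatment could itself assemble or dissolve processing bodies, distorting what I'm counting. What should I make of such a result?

I would take it as evidence that nucleocapsid reduces visible processing bodies by about 70% under your conditions, with a smaller share of cytokine RNA residing in them. The TNF treatment doesn't undermine that reading.

Your colleague's idea is reasonable in principle, because inflammatory signalling through p38 and MK2 can remodel processing bodies. However, 0.01 ng/L is 10 femtograms per millilitre, or roughly 0.2 femtomolar trimer. That is some ten thousand times or more below the doses usually used to activate endothelial cells, so an appreciable effect on granules is very unlikely. Both cultures also receive the same treatment for the same time, so any direct effect of TNF would be shared. To create your difference, it would have to act differently when nucleocapsid is present, which would still be an effect of nucleocapsid. The same logic would hold at a higher dose.

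The RNA pattern fits the counts, since cells with fewer granules have fewer places to sequester interleukin-6 and TNF transcripts. Report the fraction of RNA spots overlapping Hedls granules in each cell, alongside granule number, and use GAPDH to judge how much overlap occurs for a transcript that isn't preferentially recruited. As the cytokine signal is sparse, give the spot counts too, and treat the three experiments as your replicates.

A consistent fall from ten granules to three would support the conclusion that nucleocapsid disrupts processing bodies in these cells.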